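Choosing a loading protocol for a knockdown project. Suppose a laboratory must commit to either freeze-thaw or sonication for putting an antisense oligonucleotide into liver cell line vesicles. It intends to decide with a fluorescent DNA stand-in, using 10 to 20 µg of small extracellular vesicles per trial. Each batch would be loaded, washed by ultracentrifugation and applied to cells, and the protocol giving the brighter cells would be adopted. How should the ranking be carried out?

A ranking is useful only if the signal survives sample handling. For HepG2 vesicles at this scale, one ultracentrifugation after either freeze-thaw or sonication leaves almost no oligo signal on capture beads. Other vesicles and cargoes need their own check, but the danger is that the laboratory would choose its protocol from two readings near background.

Rank the protocols without the wash. Load equal amounts of vesicles and oligo by each method, and apply each complete mixture to the same number of cells. Include wells with free oligo at an identical final concentration. For example, 1 nmol in 250 µL requires a 4 µM control. After 4 or 8 hours, wash and fix the cells, measure them by flow cytometry, and calculate:

Gain = fluorescence with loading mixture − fluorescence with free oligo.

The subtraction matters because cells also take up free oligo, and the vesicles may add little. Carry a protocol forward to knockdown testing only if its gain exceeds the variation between replicates. If the two gains are indistinguishable, take the more convenient protocol.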